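When a polymer's dissolved carbon disappears from a flask of sewage sludge, it is tempting to say that microbes consumed it. Carbon can also leave solution uneaten, probably as fragments sticking to sludge or glass. Oxygen uptake is the sounder measure.

Calipers on a mouse's cheek similarly enclose muscle along with a small tumour, and can report a sizeable growth where there is almost none. Repeated readings preserve the error. In each case, something else contributes to a measurement attributed to one thing.

**Worked case**

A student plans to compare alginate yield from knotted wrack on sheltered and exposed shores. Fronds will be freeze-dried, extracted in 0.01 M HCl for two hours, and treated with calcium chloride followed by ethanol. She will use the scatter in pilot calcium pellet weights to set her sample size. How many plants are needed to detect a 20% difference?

Her calculation assumes that a bulk total varies as one ingredient does. If that ingredient is minor, both the mean and the scatter mostly describe other things. Co-precipitated material corresponds to the uneaten carbon and the muscle, so she risks inflated yields and a survey sized to detect differences in fucoidan or salt.

Limited evidence from sugar kelp shows that such mild acid gives calcium pellets that can be mostly non-alginate, with fucose exceeding mannuronic acid. Their weight may overstate alginate tenfold. Wrack must be checked, including its ethanol precipitate, since calcium can leave alginate dissolved.

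She should hydrolyse both pilot precipitates, measure fucose and both uronic acids, and correct for recovery using a known alginate. Multiplying the summed uronic acids by 0.907 gives alginate. The plant-to-plant variance of that yield should set her sample size.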